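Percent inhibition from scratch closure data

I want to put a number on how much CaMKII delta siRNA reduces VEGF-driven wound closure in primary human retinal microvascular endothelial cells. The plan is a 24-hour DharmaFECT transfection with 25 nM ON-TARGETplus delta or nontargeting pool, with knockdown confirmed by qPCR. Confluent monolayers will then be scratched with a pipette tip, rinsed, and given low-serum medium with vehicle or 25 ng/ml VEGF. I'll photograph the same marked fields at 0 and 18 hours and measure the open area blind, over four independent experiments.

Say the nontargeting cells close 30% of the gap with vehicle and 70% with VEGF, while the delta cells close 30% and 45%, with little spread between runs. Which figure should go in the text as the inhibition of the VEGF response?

I first need to isolate the part of closure that VEGF causes. In nontargeting cells that is 70 minus 30, or 40 percentage points, and in delta cells it is 45 minus 30, or 15 points. The knockdown therefore removes 25 of the 40 points.

If that figure turned out to mislead despite good controls, where would I look? I'd start with the ceiling on closure, since control cells that had run out of space would make the VEGF response look too small. But 30% of the gap is still open at 18 hours, so any compression should be modest. Unequal scratch widths could also distort percentages, but they would have to differ systematically between groups, and the matching vehicle values and tight repeats argue against that.

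Next I'd wonder whether the delta pool simply leaves the cells sick or sparse, which qPCR would not reveal. Damage sufficient to remove over half the response should also slow basal closure, yet both groups close 30%. A sequence-specific off-target effect on VEGF signalling remains possible, but a modified pool at 25 nM makes it less likely, and it would affect the attribution to CaMKII delta while leaving the measured effect of the siRNA intact.

I would report that CaMKII delta siRNA inhibited VEGF-stimulated wound closure by 62.5%, or about 63%, calculated as (40 − 15)/40 after subtracting each group's vehicle value. I'd calculate this within each of the four experiments and give the mean and its spread, alongside the raw closure values. The alternative of 36%, from 25/70, describes the fall in total closure with VEGF present, so it includes basal movement and does not answer the question about the VEGF response.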